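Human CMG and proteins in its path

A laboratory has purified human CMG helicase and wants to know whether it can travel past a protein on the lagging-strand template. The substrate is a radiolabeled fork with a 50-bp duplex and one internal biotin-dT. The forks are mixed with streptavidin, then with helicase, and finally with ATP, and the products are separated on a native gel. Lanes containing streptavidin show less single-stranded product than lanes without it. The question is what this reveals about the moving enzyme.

A product band requires two successes: the helicase must load, and it must then translocate. On a short fork, a protein that is already present can cost about half the yield, apparently by crowding the loading site. A weak band therefore does not establish a collision. Streptavidin adds a second ambiguity, because it dissociates from standard biotin-dT in duplex DNA, which can resemble eviction by the enzyme. The remedy is to load the helicase before installing a well-retained obstacle.

1. Label the biotinylated strand and choose traptavidin, which releases biotin roughly ten times more slowly, or use a PEG4 spacer.
2. Expose the protein-bound duplex to free biotin without helicase, matching the assay's time and temperature. Change the attachment if much protein is lost.
3. Load 50 nM CMG onto about 5 nM bare fork with 0.1 mM ATPγS for two hours at 37°C.
4. Only now add excess traptavidin. Try 5–10 minutes, and verify saturation by gel shift.
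5. Supply about 2.5 mM ATP with excess free biotin, and allow 10 minutes at 30°C.
6. Stop with buffer containing 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor. Run the unheated samples on a native gel.

Include parallel reactions with traptavidin added first and with none. Inhibition confined to the traptavidin-first reaction indicates impaired loading. This comparison matters because the effect cannot be assumed for every helicase or fork, and crowding is an inference from the order of addition.

True bypass releases the labeled strand with its protein attached. The shifted fraction should be the same when free biotin is omitted, and a leading-strand obstacle should inhibit strongly. If a delay survives the change of order, compare duplex melting with and without the protein before calling the obstruction steric.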